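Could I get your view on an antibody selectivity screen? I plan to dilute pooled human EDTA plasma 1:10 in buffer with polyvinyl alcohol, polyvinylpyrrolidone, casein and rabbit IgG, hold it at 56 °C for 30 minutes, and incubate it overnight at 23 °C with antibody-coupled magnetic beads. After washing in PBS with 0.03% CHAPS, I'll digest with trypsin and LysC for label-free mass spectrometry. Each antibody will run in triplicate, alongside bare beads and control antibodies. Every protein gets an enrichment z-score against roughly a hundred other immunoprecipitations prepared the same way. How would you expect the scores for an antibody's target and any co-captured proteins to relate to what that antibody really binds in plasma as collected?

The step I'd look at hardest is the 56 °C hold. All your reference immunoprecipitations share it, so proteins that stick to every bead after heating should largely cancel in the z-score. But that only removes common background. A change in what one particular antibody can bind stays in its score, and bare beads and control antibodies won't expose it.

Such changes are likely to matter here. Thirty minutes at 56 °C inactivates complement, denatures and aggregates fibrinogen, and partly unfolds other labile proteins, although many survive well. An antibody against a buried linear epitope may gain its target or an off-target, while one against a fragile conformational epitope may lose it. Native partners can separate, and a target caught in an aggregate can bring unrelated proteins along. These effects could reproduce nicely across triplicates, and cooling to 23 °C won't reliably reverse them.

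Separately, the score measures how unusual a protein is across your panel. An abundant protein that appears in most pulldowns can be a real off-target yet score modestly, while a trace protein seen nowhere else scores highly.

I'd therefore expect the scores to describe selectivity in heated, diluted plasma. They will often agree with native binding for stable targets, but with gains and losses you can't identify from this dataset alone. That is fine if your eventual assay uses the same heating. For plasma as collected, run unheated aliquots with their own unheated reference panel, and compare intensities as well as scores. Treat heat-only hits as treatment-dependent, and test persistent co-captured proteins with an independent antibody or target depletion to distinguish partners from cross-reactivity.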